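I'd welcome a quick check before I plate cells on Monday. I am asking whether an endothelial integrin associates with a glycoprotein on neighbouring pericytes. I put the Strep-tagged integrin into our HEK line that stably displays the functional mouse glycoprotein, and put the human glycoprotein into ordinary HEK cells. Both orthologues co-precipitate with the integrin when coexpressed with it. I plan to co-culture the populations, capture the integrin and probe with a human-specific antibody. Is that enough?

The usual two-population mix can miss a complex if the integrin needs glycoprotein in its own membrane and its cells have none. Yours already carry the mouse version, and your antibody singles out the neighbour's copy, so go ahead as planned. Divide recovered human glycoprotein by recovered integrin. That ratio should exceed those obtained with empty-vector neighbours and with lysates combined after separate growth, while a mix without tagged integrin should be clean. Such a result supports association between cells, though it need not be direct.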